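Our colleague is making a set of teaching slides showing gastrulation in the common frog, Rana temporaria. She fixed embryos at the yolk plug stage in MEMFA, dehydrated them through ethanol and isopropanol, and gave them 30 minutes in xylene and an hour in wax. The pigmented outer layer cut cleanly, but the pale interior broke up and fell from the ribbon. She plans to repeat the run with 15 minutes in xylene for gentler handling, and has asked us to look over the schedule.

The proposed change probably goes in the wrong direction. It follows the familiar rule that xylene embrittles tissue, but a centre that falls out should first raise suspicion of incomplete dehydration, clearing or infiltration. In early Xenopus embryos, which are similarly rich in yolk, a far longer xylene step is reported to improve cutting. One possible reason, still unproven, is that packed yolk holds on to alcohol and therefore takes up wax poorly.

She should **extend clearing to 12–16 hours in pure xylene**, overnight at room temperature. Beforehand, the fixed embryos need a full day in 70% ethanol, an hour in absolute ethanol and an hour in absolute isopropanol. Afterwards, she should keep the paraffin step to one hour at 65°C, since the benefit has not been shown with longer heating, and section at 8–10 μm.

Support comes from informal observation in a single Xenopus laboratory, so it needs confirming in Rana. She can divide one clutch between her original clearing time and the overnight one, with everything else matched, and score what proportion of each embryo's sections stays whole.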